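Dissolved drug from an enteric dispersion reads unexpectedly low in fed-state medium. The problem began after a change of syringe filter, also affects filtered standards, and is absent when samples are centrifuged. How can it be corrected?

The new filter is almost certainly adsorbing the drug. Standards contain no undissolved dispersion, so their loss on filtration, together with normal centrifuged results, puts the fault at the filter. The simplest correction is to return to the previous filter, matching membrane, pore size, diameter and manufacturer, or to use centrifugation.

If you need to keep filtering and can't get the original, try these in order:

- Switch to a low-binding membrane. Hydrophilic PTFE and regenerated cellulose are good first choices, while nylon often binds drugs strongly. Avoid built-in glass fiber prefilters unless you have tested them, as they can bind basic compounds.
- Discard more of the first filtrate to saturate the binding sites. Pass a standard through one filter, assay successive 1 mL fractions, and set the discard volume where recovery levels off, often at 2 to 5 mL.
- Use a smaller filter, such as 13 mm instead of 25 mm, to reduce the binding area when sample volume is limited.

Qualify your choice with fully dissolved standards in the fed-state medium at the lowest and highest expected concentrations, aiming for 98 to 102% of the unfiltered response. The low standard matters most because adsorption takes proportionally more from it. Then compare filtered and centrifuged portions of a real sample, since the dispersion can form drug-rich colloids that the two methods separate differently. Keep the original pore size for the same reason.

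If no filter passes, centrifuge at about 15,000 g for 5 to 10 minutes at 37 °C, keeping the timing consistent. With either method, dilute the clarified sample immediately in a compatible organic solvent to prevent precipitation. Adding solvent beforehand would dissolve suspended drug and inflate the result.

Don't apply a correction factor or rely on filtered standards to cancel the loss, because it varies with concentration and volume. Repeat the affected runs, and record the exact filter and discard volume in the method.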